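A glass coverslip standing in a culture of Acinetobacter gathers much more biofilm if the starter was left still than if it was shaken. Diluting both starters to equal density does not cancel the difference, probably because accumulated signals have primed attachment. In general, standardising an assay leaves the organism's earlier experience in place.

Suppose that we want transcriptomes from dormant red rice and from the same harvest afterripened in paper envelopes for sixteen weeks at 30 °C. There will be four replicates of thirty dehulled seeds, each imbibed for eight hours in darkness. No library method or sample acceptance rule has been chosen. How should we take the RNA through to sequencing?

The envelopes are our starter cultures, and equal imbibition, like equal dilution, need not make their contents equivalent. A rule suited to dormant seeds could therefore exclude the other group. Unlike starter handling, though, storage cannot be held constant, because it creates the comparison.

The size of the effect has to be learned from rice itself. Expect an RNA Integrity Number (RIN) of 8–9 from dormant seeds and 6–7 from afterripened ones, even when they germinate fully. Storage damage probably contributes, and early imbibition does not reverse the drop. Confirm it in a pilot, agree with the facility to accept values near 6, and choose one tolerant library method for everything. Extract the groups side by side, troubleshooting if dormant values also fall, replicates are erratic or RINs lie well below 6.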